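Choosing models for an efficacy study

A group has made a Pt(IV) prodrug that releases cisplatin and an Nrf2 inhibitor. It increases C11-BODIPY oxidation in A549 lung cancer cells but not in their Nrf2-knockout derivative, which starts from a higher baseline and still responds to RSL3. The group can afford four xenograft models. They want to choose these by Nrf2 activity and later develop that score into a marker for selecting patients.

The selection rule assumes that the knockout stopped responding because it lost the target. It may instead have received less active drug. Both payloads are freed by reduction of Pt(IV), and Nrf2 loss can lower SLC7A11, restricting the cystine import that supports reduction. An Nrf2 score could then be tracking the ability to activate the compound. The high baseline fits either explanation, and RSL3 shows only that the signal can rise.

Before committing to models, proceed as follows.

1. Give both lines vehicle, prodrug, free cisplatin, free inhibitor, and cisplatin plus inhibitor at matched doses. Cisplatin bypasses reduction, which ligand-free Pt(IV) cannot do. If it works in the knockout while the prodrug fails, suspect uptake or activation.
2. Make the deciding measurements in each line at several times, since release may merely be late. Total cellular platinum gives uptake. For release, quantify intact prodrug and freed inhibitor by LC-MS, or divide DNA-bound platinum by total cellular platinum.
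3. Record peroxidation baselines, fold changes and absolute glutathione, with depletion calculated as 1 − treated/vehicle. Glutathione can neither establish nor exclude poor activation, because protein cysteines can reduce Pt(IV) in cells.
4. Test Nrf2-overexpressing cells, which probe the target without starving activation. A smaller but persistent response suggests partial dependence.

Comparable uptake and release, given the assay's headroom, would support target dependence and justify choosing models with high and low Nrf2 activity. Lower release at comparable uptake would indicate impaired activation. In that case, measure release in the candidate models too, and postpone calling the score a marker of target dependence.

Laboratories disagree about which reductants Pt(IV) drugs need, so check your own compound before assuming either outcome. Meanwhile, the data show only that the response is absent in the knockout.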